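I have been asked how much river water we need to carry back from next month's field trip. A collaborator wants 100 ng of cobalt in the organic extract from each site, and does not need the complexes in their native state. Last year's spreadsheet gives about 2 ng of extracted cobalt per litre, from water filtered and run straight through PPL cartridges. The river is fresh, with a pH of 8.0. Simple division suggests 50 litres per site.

I should bring the filtrate to pH 2 with trace-metal-grade HCl before loading, and budget on that basis. Last year, most ligands would have been charged and escaped the cartridge, taking their cobalt along. Protonating them retains roughly four times the carbon. Acid does break some complexes, but cobalt per carbon hardly moves, so I expect about 8 ng per litre and need nearer 13 litres. That factor may differ in our river, so I will extract replicates at both pH values before ordering containers. The label will read "extractable by PPL at pH 2".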